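A treatment can change how a process is reported without changing the process to match. Add sugar to soil, and carbon dioxide from organic matter may fall while ammonium production rises. Possibly microbes respire the sugar but keep decomposing organic matter for nitrogen, so the gas understates decay.

Malaria screens show a related pattern. Dormant parasites in liver cells score as dead only after removal, which possibly requires a healthy host. A compound can therefore seem inactive at a dose toxic to that host.

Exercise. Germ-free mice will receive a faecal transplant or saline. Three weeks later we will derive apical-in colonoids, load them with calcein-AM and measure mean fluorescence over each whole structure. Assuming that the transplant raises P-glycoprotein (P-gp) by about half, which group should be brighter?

Solution. Again the cells must do some work before anything registers, and doing it faster raises the reading. Esterase cleavage fills the role of respiration or parasite removal. If the transplant accelerates cleavage, fluorescence will be too high and efflux underestimated.

It is tempting to answer "saline", but the transplanted group may well be brighter. Colonization can induce carboxylesterases far more than P-gp, probably enough to outweigh extra pumping, and what is pumped stays in the imaged lumen. Neither outcome would establish the direction of a P-gp difference. To find that, use rhodamine 123, which is already fluorescent, and compare its accumulation in lumen relative to epithelium, with and without tariquidar.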